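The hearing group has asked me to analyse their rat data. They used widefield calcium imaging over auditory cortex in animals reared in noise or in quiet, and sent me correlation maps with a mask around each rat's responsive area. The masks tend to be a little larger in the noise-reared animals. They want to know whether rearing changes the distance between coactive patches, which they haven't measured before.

Those masks could produce a group difference by themselves. A wavelet fit finds a wavelength even on a plateau, apparently from its boundary. I don't know how strongly that applies in rats, so I'll check by setting everything inside each mask to one correlation value and fitting it exactly like the data. If mean subtraction erases that, I'll use a smooth, nonrepeating decay with matched noise. Within each rearing group, I'll test real against null estimates, paired by rat. Both groups must depart from their nulls and show recurring patches before I call any difference a change in spacing.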